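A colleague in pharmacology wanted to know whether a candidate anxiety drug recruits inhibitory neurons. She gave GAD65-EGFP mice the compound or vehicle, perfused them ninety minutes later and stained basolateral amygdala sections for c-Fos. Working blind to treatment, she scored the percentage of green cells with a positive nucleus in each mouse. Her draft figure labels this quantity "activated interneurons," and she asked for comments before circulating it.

The blinding and per-animal scoring are sound, but the figure label is not yet supported. This line marks interneurons in cortex, whereas roughly one in three of its fluorescent cells in the basolateral amygdala appears to be a principal neuron. A drug acting only on excitatory cells could shift her percentage, and opposite effects on the two classes could cancel.

She should stain further sections from both groups for c-Fos with CaMKII and interneuron markers. Better still, she could detect Fos, Slc17a7 and Gad1 transcripts together with the reporter. Each green cell should be classed as excitatory, inhibitory or unresolved before its activation is scored.

Her main measure then becomes activated, confirmed green interneurons divided by all confirmed green interneurons. The other classes should be shown separately, with a check on whether including unresolved cells changes the drug effect.

She should also report what fraction of green cells carried the excitatory marker. One in three is only a provisional figure from sparse staining evidence, and no blanket correction can reveal which cells expressed c-Fos.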